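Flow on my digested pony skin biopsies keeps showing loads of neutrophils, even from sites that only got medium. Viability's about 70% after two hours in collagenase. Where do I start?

Start with an H&E on half a biopsy, since the neutrophils may well be there before you digest. Compare untouched, prepared but uninjected, and medium-injected skin.

- If prepared skin is inflamed, suspect shaving or scrubbing, which together can leave microscopic ulcers that attract neutrophils for days, even when the skin looks normal. Switch to gentle clipping and a saline wipe.
- If only injected skin is inflamed, suspect needle trauma, serum or endotoxin. Compare fresh serum-free medium with injectable saline.
- If histology is quiet, suspect blood carryover or gating. Rinse biopsies well, block with horse serum, gate on live singlets and check a cytospin, as eosinophils can mislead you.

Your 70% viability is workable for skin, but losing other cells inflates the neutrophil percentage, so use counting beads to get cells per biopsy. If numbers still disagree with histology, try a one-hour digest.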